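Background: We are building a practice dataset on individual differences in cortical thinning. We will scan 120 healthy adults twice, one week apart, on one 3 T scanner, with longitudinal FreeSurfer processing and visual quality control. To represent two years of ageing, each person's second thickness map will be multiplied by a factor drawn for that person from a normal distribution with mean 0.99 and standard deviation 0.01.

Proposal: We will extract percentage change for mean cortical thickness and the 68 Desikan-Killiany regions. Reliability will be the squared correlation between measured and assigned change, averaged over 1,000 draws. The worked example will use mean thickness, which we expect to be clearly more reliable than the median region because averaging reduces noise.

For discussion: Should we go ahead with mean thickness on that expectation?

Our simulation multiplies each person's whole map by one factor, so every region and the global mean receive the same signal, with a standard deviation of one percentage point. Averaging cannot dilute it. The average loss of 1% contributes essentially nothing to the correlation, which depends on the spread between people relative to rescan noise. In percentage units, reliability should be close to one divided by one plus the variance of the rescan difference.

The real question is how much noise averaging removes. Combining 68 regions will not cut the variance 68-fold, because hydration, motion and scanner state can shift the whole cortex together. Once local errors have mostly cancelled, including more cortex buys little, and the shared error sets a floor. Mean thickness could therefore be only moderately reliable.

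But the regions carry that shared error too, along with their own errors in surface placement and parcel boundaries. As an illustration, shared noise of 1% would give the mean a reliability near 0.5, while a region with another 1.5% of independent noise would reach about 0.24. The advantage would become trivial only if the typical region had little local error compared with the shared error, or if the scans were so noisy that everything approached zero. Neither seems likely with healthy adults, longitudinal processing and visual checks, given how many parcels are small or awkward to segment. A few large regions may rival the mean, but our comparison is with the median.

The remaining features do not threaten that ordering. One week allows negligible real ageing, and one scanner removes differences between sites. The 1,000 draws smooth out luck in the assigned factors, although they reuse the same 120 scan pairs, and that sample should be enough to show a gap of the expected size. Real thinning varies across the cortex and could favour particular regions, but this practice dataset has uniform thinning by construction.

We can be quite confident that mean thickness will be clearly more reliable than the median region, even though we cannot yet say what its reliability will be. We should go ahead with it as proposed.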